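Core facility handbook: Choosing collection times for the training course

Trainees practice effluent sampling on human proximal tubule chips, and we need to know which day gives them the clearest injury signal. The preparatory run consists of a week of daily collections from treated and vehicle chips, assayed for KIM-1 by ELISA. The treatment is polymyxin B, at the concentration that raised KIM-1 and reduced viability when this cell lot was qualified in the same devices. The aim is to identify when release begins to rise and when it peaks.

The usual approach is to follow effluent KIM-1 against vehicle, and its weakness is that some compounds kill tubule cells without increasing release. That matters when an unfamiliar compound gives a flat trace and a polymyxin B response is taken as proof that injury would have shown. A no-injury claim then needs viability counts in the chips and confirmation of exposure.

Here the treatment is polymyxin B itself, already shown to raise the marker at this dose in these cells and devices. Nothing is being inferred from one compound about another, so use the ordinary time course.

1. Assign chips randomly to treatment or vehicle. Choose group sizes from the variation seen at qualification, because the chip is the unit of replication.

2. Collect 24 hours of effluent before dosing. This gives each chip a baseline, as resting release differs between tubules.

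3. Start treatment with the qualified medium and flow rate. Keep flow equal between groups, because faster perfusion dilutes the marker.

4. Collect at the same hour each day, record the volume and freeze aliquots. Uniform handling keeps storage effects from resembling a trend.

5. Assay samples in duplicate with a standard curve, diluting any that exceed its range. Saturated wells would flatten the peak you are trying to locate.

6. Multiply concentration by collected volume and divide by collection time. This gives a release rate that can be compared across days.

7. Divide each rate by that chip's baseline and compare with vehicle on the same day, which accounts for drift in culture.

8. Record the first sustained increase and the day of greatest release. Do not interpret a late decline as recovery, since fewer cells may remain.

Schedule the trainees' collection for the day when treated and vehicle chips separate most consistently. The ELISA results are sufficient for that decision, and no additional staining or mass spectrometry is needed.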